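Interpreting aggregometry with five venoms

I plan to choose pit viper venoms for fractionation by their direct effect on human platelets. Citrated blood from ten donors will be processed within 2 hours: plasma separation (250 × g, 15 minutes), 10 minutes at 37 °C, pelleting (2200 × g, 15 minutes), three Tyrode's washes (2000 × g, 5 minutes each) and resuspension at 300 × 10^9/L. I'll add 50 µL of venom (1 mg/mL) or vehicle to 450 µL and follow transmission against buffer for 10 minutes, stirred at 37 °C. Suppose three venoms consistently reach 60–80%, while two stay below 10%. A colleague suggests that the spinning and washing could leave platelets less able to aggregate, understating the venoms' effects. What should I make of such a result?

Repeated hard spins can partly activate platelets and blunt their later responses, particularly to ADP. For that to undermine your selection, though, the preparations would have to be too impaired to reveal a strong agonist. Responses of 60–80% are close to the usual ceiling in light transmission aggregometry, so these platelets can clearly still respond. All five venoms also meet the same preparations at the same final concentration, 100 µg/mL. Handling might shave off some amplitude or hide a weak response, but it is unlikely to create such a wide gap consistently across ten donors.

Washing also suits your question, because it removes the plasma in which venom enzymes could generate thrombin or fibrin. Any activity that needs a plasma cofactor falls outside the direct effect you are selecting for.

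Provided the vehicle traces stay flat, take the result at face value. Three venoms have strong direct aggregating activity, while two have little or none at this dose in washed platelets. Take the three active venoms forward for fractionation.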